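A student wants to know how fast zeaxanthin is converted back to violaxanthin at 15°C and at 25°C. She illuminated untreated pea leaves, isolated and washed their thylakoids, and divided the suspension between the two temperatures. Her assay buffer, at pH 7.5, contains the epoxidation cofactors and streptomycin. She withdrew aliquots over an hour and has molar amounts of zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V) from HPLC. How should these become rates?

The calculation follows from the two reactions, Z to A and A to V. Zeaxanthin has two sites left to epoxidise, antheraxanthin has one, and violaxanthin has none. A pool P = V + A + Z therefore contains 2P sites, of which 2Z + A remain open. The open percentage is the de-epoxidation state:

DEPS = 100 × (2Z + A)/(2P) = 100 × (Z + 0.5A)/P.

Every reaction closes one site, and the reverse reaction is negligible at this pH. If DEPS initially falls by s percentage points per minute, the rate is 2P × s/100 epoxidations per minute.

Does the antibiotic require another term? In intact leaves, streptomycin can slow epoxidation even when Fv/Fm matches the controls, possibly because it blocks photosystem II repair. Here it was first added to washed thylakoids, which have no ongoing repair to interrupt, and it does not appear to inhibit the epoxidase itself.

The ordinary calculation therefore holds. She should fit the early, linear decline at each temperature, convert the slopes to rates, and compare them across independent preparations.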